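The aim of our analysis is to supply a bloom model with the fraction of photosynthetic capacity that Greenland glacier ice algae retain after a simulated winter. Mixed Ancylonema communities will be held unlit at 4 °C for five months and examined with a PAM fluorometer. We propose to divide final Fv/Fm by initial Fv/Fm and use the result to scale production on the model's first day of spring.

The scaling factor will be taken from electron transport instead. Over five months at 4 °C, Fv/Fm in these communities goes from roughly 0.7 to roughly 0.5, while photosystem II transport becomes undetectable. The proposed division would credit them with about 70% of their capacity despite no measurable activity.

Every ratio, including the initial one, will be accompanied by a rapid light curve on that sample. Dark adaptation of at least 5 minutes will precede nine 20-second stages covering 0 to 3,480 µmol photons m⁻² s⁻¹. For each irradiance E, we will derive rETR = 0.5 × E × (Fm′ − F)/Fm′. The retained fraction will be final rETRmax divided by initial rETRmax.

Flat curves will be verified against a filtered blank and active algae diluted to matching raw fluorescence, and retried first with concentrated cells and gentler light. Whether such cells can resume activity remains open, so any spring recovery term will need its own test under favourable conditions.

Fv/Fm will be tabulated solely as remaining variable fluorescence. Where curves stay flat, the model will receive retained capacity as below detection.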